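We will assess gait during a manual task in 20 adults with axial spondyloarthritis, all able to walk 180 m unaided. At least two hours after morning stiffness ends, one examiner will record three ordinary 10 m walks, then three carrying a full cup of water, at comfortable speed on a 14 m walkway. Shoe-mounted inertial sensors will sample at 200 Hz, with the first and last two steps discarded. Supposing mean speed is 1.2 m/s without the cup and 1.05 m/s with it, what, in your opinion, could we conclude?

Let's put the difference on the board first. We go from 1.2 to 1.05 m/s, a fall of 0.15 m/s or 12.5%, with each person serving as their own comparison. What besides the cup could produce that?

We might suspect the order, because the cup walks always come second. For fatigue to explain the result, people who can manage 180 m unaided would have to slow by an eighth within six short, comfortable walks totalling at most 84 m. That seems unlikely. Familiarisation and loosening up would tend to speed them up, and waiting two hours after morning stiffness ends makes drift over a few minutes small. We can check by plotting the six trials, where we would expect a step down when the cup appears.

Next we might suspect the measurement. Sampling at 200 Hz is ample for gait, and trimming the end steps removes most acceleration and braking. The sensors sit on the shoes, so holding an arm still does not directly disturb them. Any speed bias should be largely shared between conditions, and the difference in bias is likely to be far below 0.15 m/s.

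Finally, we should watch how far we take the interpretation. Healthy people also slow down with a full cup, because it demands attention, limits arm swing and rewards smooth movement. That restricts what we can say about the disease, but leaves the task effect intact.

So, provided the paired differences are reasonably consistent, we can conclude that carrying a full cup slows comfortable walking by about 12.5% in these ambulatory adults with axial spondyloarthritis. That is large enough to be of practical interest. We would report the paired change with its confidence interval, and use stride length and cadence to show how they slowed. Claiming that this cost exceeds normal would require a matched healthy group.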